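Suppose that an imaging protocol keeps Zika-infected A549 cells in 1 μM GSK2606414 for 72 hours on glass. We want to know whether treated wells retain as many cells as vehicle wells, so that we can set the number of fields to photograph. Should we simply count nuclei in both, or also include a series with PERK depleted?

A comparison between one inhibitor and vehicle often invites a mistake, because effects on neighbouring pathways get ascribed to the named target. Such an effect is likely here. In these cells the drug partly lowers phosphorylation of the sensor IRE1α at 48 and 72 hours, so a claim about PERK would require blots of both sensors at each time.

The mistake, however, needs an attribution, and this question makes none. A sparse well needs more fields whichever sensor thinned it, and PERK-depleted cells would not tell us how many. Count nuclei in replicate drug and vehicle wells at 72 hours, then divide the number of cells required by the mean per field for each condition.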